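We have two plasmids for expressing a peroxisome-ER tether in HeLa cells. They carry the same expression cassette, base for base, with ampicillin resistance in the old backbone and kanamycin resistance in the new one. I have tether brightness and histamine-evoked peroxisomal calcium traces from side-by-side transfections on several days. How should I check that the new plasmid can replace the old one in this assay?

An ordinary paired comparison will do. Average brightness, baseline and calcium rise within each transfection, calculate the new-minus-old differences by day, and see whether their confidence intervals fall inside the margins you consider acceptable.

Had the linker changed, equal brightness could conceal altered targeting or peroxisome position, and you would need ACBD5 depletion to expose differences masked by native contacts. Your cassettes encode an identical protein, however, so there is no linker difference to uncover. Whole-cell brightness is a fair check of dose, and you can proceed in normal cells.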